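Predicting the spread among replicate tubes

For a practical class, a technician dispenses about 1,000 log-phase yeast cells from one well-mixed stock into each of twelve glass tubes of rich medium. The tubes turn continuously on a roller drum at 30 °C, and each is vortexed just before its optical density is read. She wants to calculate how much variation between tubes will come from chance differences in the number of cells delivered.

Each tube receives a Poisson-distributed count N, with mean 1,000 and standard deviation √1,000. Exponential growth multiplies this by exp(rt), for rate r and time t. In the instrument's linear range, blanked OD is therefore kN exp(rt), where k converts cells to signal. In static wells with scattered microcolonies, k would vary with colony position, adding scatter. Rolled, vortexed tubes hold uniform suspensions, so k is shared and cancels when standard deviation is divided by mean. The usual result stands: founder sampling contributes 1/√1,000, or about 3%, during exponential growth.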